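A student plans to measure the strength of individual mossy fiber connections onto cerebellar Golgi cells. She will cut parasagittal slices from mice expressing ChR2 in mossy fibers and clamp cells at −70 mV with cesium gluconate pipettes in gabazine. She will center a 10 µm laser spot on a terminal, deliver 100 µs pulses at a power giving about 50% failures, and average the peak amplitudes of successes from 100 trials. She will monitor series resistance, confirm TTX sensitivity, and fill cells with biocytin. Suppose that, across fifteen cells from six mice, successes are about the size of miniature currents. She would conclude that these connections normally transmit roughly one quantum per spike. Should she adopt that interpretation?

What we record is a glutamatergic current in the Golgi cell, which tells us neither which terminal released the transmitter nor whether a mossy fiber spiked on that trial. Some worries are modest. Series resistance and dendritic filtering should shrink evoked and miniature currents similarly, provided they arise at similar locations. Extra calcium entry through illumination of the terminal would tend to enlarge release, so it poorly explains small responses.

The 50% failure rate matters more, because she creates it by adjusting the light. If each success follows a full spike, and each failure means no spike, her average is meaningful. But weak terminal illumination might instead produce a graded depolarization that occasionally releases a vesicle, though results on this are mixed across labs. With roughly Poisson release, half failures implies about 1.4 quanta per success, however strong the connection is during a normal spike. TTX sensitivity argues against purely ChR2-driven release, but sodium channels can also amplify a local response without generating a full spike.

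We also need to ask what she would see if the illuminated terminal never contacted this Golgi cell. It would still excite granule cells, which fire more readily in gabazine and make weak synapses onto Golgi cells. Their ascending axons survive parasagittal slicing. That route could give small, intermittent, TTX-sensitive currents, and a biocytin fill would not exclude it. Fifteen cells could all share either problem.

I would not adopt the interpretation yet, because there is a substantial risk that the stimulation method selects quantal-sized events, although the connections might truly be weak. We should make two changes. First, move the spot onto the parent axon and raise the power until the response plateaus without recruiting another fiber, then average all trials, including failures. Second, accept only responses with short, tightly clustered latencies consistent with a single synapse. If those still average about one quantum, her reading becomes reasonably secure under these recording conditions.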